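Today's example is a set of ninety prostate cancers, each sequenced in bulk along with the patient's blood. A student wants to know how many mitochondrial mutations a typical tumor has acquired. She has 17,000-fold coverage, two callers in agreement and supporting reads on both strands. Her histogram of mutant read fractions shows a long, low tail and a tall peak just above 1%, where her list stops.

Real mitochondrial mutations have a recognizable pattern, mostly C>T on the heavy strand and T>C on the light. She needs that pattern, because systematic errors can survive every safeguard she used, and her peak may be largely false.

So she plots the spectrum above 5%, then at 3–5%, 2–3% and 1–2%. If T>G swells or the strand bias weakens, those calls remain unresolved. She counts from 5%, sacrificing some real mutations, unless each added slice keeps the pattern. That default has not been widely tested, so make these plots for your own data.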